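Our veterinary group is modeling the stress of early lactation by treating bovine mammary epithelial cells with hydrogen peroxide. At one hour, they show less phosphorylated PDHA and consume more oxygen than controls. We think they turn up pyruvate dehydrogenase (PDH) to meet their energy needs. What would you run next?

Phosphorylation and respiration are the customary stand-ins for PDH activity, but peroxide can make both misleading. It reversibly oxidizes three cysteines in the DLAT subunit, overriding dephosphorylation, while glutamine use can lift oxygen consumption. Your PDH has probably slowed.

Harvest treated and control mitochondria with phosphatase inhibitors and measure PDH rates relative to protein. Avoid reductants, which could reactivate the enzyme. Repeat respirometry with and without glutaminase blockade. Evidence is largely from human cells and varies among labs, so confirm the decrease in your bovine cultures.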